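At a glance, you might call a receptor model useless if its ligand sits backwards compared with the crystal structure. But computational drug screening uses the emptied pocket, and that odd model can be the best, possibly because its shape suits other active compounds. You find out only by testing it against known actives and decoys.

The general trouble is that an entrance test based on the familiar success excludes successes of other kinds.

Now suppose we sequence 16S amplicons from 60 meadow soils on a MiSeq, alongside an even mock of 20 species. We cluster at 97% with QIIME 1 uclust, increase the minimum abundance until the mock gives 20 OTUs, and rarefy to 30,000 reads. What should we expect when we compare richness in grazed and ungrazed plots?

Our familiar success is the mock, whose members are all plentiful. A test tuned to it can fail every scarce organism without our noticing. High abundance corresponds to the crystal pose, and rare soil bacteria to the discarded models. Expect a tidy mock and depleted soils, with any grazing effect among rare taxa hidden. We cannot say exactly how many real taxa go, because rare OTUs also include artefacts.

So don't raise the cutoff just to correct the mock. Remove OTUs with one or two reads overall, then provisionally those below 0.005% of all reads. With plot labels hidden, examine the soils at cutoffs on either side, and go lower if credible OTUs abundant in a few plots disappear. Uclust can generate hundreds of spurious OTUs, so if the mock remains several-fold too rich, check for missed chimeras and contamination and switch to UPARSE, mothur or a denoiser.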